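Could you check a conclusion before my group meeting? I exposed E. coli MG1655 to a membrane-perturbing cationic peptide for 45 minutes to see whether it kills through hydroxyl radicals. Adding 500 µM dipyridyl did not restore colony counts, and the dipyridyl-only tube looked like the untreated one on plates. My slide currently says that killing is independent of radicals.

First measure whether dipyridyl lowers the radical signal in peptide-treated cells, using hydroxyphenyl fluorescein and flow cytometry with unstained controls. A dose that cells tolerate alone can amplify radical signal, DNA breaks and death during membrane stress. This varies among compounds, so test your peptide.

If fluorescence reaches baseline while killing continues, radicals are probably dispensable. If it holds or climbs, the experiment cannot decide. Either way, compare killing and fluorescence in air and under anaerobic conditions, without chelator. For now, change your slide to say that the radical contribution is unresolved.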